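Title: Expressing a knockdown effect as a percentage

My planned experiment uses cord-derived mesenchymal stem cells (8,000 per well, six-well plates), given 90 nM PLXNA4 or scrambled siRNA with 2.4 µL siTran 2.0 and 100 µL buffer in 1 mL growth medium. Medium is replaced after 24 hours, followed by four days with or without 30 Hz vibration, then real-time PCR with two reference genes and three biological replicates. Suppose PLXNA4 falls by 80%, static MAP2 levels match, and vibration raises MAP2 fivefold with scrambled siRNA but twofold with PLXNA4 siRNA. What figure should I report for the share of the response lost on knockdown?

Transfection recipes generally assume fairly confluent cultures, whereas 8,000 cells in this well is only roughly 800 per square centimetre. Each cell therefore sees a generous dose, and I wonder whether toxicity could blunt differentiation. To explain the result, though, it would have to affect the PLXNA4 wells much more than the scrambled wells, which receive the same reagent and RNA load and still respond fivefold. Matching static MAP2 also argues against general damage, and the reference genes correct for RNA input. I think toxicity is an unlikely explanation, although a second siRNA would be needed to exclude a sequence-specific off-target effect.

The percentage also relies on a shared baseline, which the matching static levels provide. Since onefold means no response, vibration adds four baseline units with scrambled siRNA and one with knockdown. Comparing five directly with two gives 60%, but that describes the fall in total MAP2 expression under vibration.

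I would report that 75% of the vibration-induced increase in MAP2 mRNA was lost, calculated as (5 − 2)/(5 − 1) on the linear scale, at 80% PLXNA4 mRNA knockdown. I'd give both fold changes alongside it and would not scale up for incomplete silencing.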